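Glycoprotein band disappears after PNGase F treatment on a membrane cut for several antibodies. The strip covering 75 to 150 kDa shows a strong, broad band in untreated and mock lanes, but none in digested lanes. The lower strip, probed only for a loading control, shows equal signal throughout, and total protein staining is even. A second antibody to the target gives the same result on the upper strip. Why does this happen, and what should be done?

The deglycosylated protein has most likely dropped below 75 kDa, onto the strip that was never probed for it. N-glycans can account for half of a glycoprotein's apparent mass, and this would explain why both antibodies lose the band.

Reprobe the lower strip for the target, looking near the predicted mass of the mature polypeptide. If the loading control runs there, rerun the samples and probe an uncut membrane, normalizing to total protein.

If the whole digested lane is blank, both antibodies may need the glycans, so try one against an unglycosylated peptide. If that also fails, repeat the digest with protease inhibitors and denature at 70 °C for 10 minutes to limit degradation and aggregation.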